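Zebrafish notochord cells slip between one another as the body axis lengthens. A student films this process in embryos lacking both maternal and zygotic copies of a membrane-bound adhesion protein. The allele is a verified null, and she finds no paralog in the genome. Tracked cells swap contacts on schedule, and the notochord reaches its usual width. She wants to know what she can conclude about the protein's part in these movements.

The telling detail is that every cell in these embryos has the same genotype, so no cell lacking the protein ever touches one that has it.

Question 1. Has she shown that the protein has no role?

She has shown only that intercalation can finish when all cells lack it. Contacts compete, and removing adhesion throughout a tissue can leave their relative strengths much the same. A clean null with no paralog does not exclude that possibility. She should report that a role based on differences between neighbors is untested.

Question 2. How should she test that role?

She should make mosaics by transplanting a few labeled cells carrying the same allele into the prospective notochord region of wild-type hosts, with labeled wild-type transplants as a handling control. For each rearranging group, she maps the genotype and position of every member and every adjacent cell, since the protein might work at the group's edge.

The crucial step is to classify groups by whether the mutant cells are parting, meeting, or surrounding, and by whether one or both of a pair are mutant. Lumping these together could conceal a single vulnerable arrangement.

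When wild-type exchanges are over, she records whether each group kept its old contact, stopped at a four-way vertex, finished, or sorted abnormally. She calculates defective groups divided by groups scored for each class, then compares that fraction with all-wild-type groups in the same hosts and with her uniform mutants.

Question 3. How should she read the outcome?

Failures mainly in mixed groups would point to sensitivity to neighbor differences, especially if the affected positions match the protein's location and the mosaics of its binding partner. They would not prove that normal embryos use such an imbalance. The balance explanation comes from limited work in fly eyes, so her mosaics are the check on whether it applies to fish. Normal behavior in all adequately sampled classes would support a stronger negative claim.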